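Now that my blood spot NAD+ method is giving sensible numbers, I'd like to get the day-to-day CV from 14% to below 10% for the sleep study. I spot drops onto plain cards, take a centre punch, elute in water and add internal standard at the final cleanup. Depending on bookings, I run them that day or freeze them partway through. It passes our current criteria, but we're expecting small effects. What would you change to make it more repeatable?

I'd first stop freezing water eluates, if that's where you pause. NAD+ falls on plain cards but can rise in their eluates, even doubling over weeks at −20 °C, probably because surviving enzymes make it from related metabolites. Internal standard cannot correct that rise, and mixing fresh and frozen samples could swamp a small sleep effect.

1. Extract with labelled NAD+ already in the solvent to track losses. Try 200 µL of cold 80% methanol per spot, shaking for 20 minutes before spinning. If recovery is poor, try cold 0.5 M perchloric acid, neutralised before LC-MS. If you keep water, add two volumes of acetonitrile straight after elution.
2. Use one stopping point. Keep spots dry at −80 °C until you have a booking, or always finish extraction and freeze once, so every sample has the same history.
3. Spot a measured 10 µL and extract the whole spot, removing most of the variation from drop size and haematocrit.
4. Fix drying at about three hours, then bag with desiccant and freeze. Let bags warm before opening to avoid condensation.
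5. Use single-use calibrator aliquots and run three QC spots per batch.

The rise over a few days or at −80 °C is uncertain, so compare split eluates fresh and after your longest hold, accepting 85 to 115% of the fresh value.

Compare old and new methods on one blood pool, with five replicates on each of three to five days. Include a frozen, deproteinised extract each day, because if that varies as much, calibration or the instrument is responsible. If only the spots remain variable, try enzyme-denaturing cards such as DMPK-B.

For the sleep study, run each participant's samples together in random order, which keeps most day-to-day variation out of within-person comparisons.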